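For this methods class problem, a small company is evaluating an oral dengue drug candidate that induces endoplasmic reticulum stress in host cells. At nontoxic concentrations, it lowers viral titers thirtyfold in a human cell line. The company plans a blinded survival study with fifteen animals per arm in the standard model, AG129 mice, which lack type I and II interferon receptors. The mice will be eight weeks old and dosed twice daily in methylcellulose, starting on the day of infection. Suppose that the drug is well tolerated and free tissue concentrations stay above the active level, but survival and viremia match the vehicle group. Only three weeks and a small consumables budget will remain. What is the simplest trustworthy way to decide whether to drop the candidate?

A null survival result would ordinarily end the program. Inadequate exposure and drug toxicity are excluded by the stated facts, and late treatment is unlikely because dosing starts on the day of infection. Fifteen animals per arm could miss a modest survival benefit, but anything approaching a thirtyfold antiviral effect should show in viremia.

The harder question is whether these mice could reveal the drug's action. Endoplasmic reticulum stress can restrict dengue directly, by slowing translation or disturbing viral protein folding, and that should work in AG129 mice. However, it can also amplify interferon responses. If the fall in titer depends on secreted interferon, mice without the receptors would give exactly this null result even with a useful drug. That dependence is only a possibility, but nothing stated excludes it.

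Repeating the study would preserve the blind spot, while ordinary immunocompetent mice support dengue poorly. Measuring interferon-stimulated genes would show induction without showing that it matters. A species difference in the drug's target also remains possible, but there is no particular evidence for one. Interferon dependence has a specific rationale and can be tested cheaply where the drug already works.

The plan is therefore to repeat the titer assay in the same human line, comparing drug and vehicle with and without a JAK inhibitor such as ruxolitinib, in three independent experiments. Each drug effect should be measured against its own matched vehicle, since blockade alone may raise titers. Two precautions are needed: confirm that the inhibitor abolishes protection by added interferon, and check that cells receiving both compounds remain viable.

If suppression largely persists, the mouse study was a reasonably fair test and the candidate should be dropped. If it largely disappears, the candidate should be held for testing in an interferon-competent system, with efficacy still unproven. Dropping it seems somewhat the likelier outcome, though confidence in that forecast is low, and the assay should distinguish the two within three weeks.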